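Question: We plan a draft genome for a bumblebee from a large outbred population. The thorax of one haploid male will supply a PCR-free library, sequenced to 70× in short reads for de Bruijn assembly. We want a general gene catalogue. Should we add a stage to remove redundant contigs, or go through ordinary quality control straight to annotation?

Best answer: With a single insect most people would worry about amplification bias, but your library is PCR-free.

A wild genome rebuilt from short pieces does raise another question, because differing versions of one region can probably emerge as separate fragments. In heterozygous nematode assemblies, a minor parameter change can cause shattering, with about 50% excess length and some real sequence lost. That is detected by mapping reads back and finding less depth and heterozygosity than expected.

However, alleles can only be separated if the sample contains two of them. Your male has one chromosome set, and the diversity of his population never enters the tube. Repeats may still break contigs, as in any short-read project, but there are no allelic duplicates to purge, and a purge might delete true paralogs.

Take the second route. Run your normal contamination and completeness checks, then annotate.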